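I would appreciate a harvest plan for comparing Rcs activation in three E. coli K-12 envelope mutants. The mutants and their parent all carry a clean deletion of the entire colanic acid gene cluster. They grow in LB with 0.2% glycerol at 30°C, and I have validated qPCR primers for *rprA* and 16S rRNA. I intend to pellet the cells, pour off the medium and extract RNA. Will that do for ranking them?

Yes, pellet them as you intended. Harvesting becomes troublesome when Rcs activation comes with a coat of anchored colanic acid, which can keep cells suspended so that they leave with the supernatant. Your strains lack the genes to make that polymer, however active Rcs becomes, so an ordinary spin is appropriate.

Grow at least three independent cultures of each strain. Sample at a matched exponential density and again at a matched point in stationary phase. Stabilize the RNA immediately, centrifuge at your normal settings and remove the liquid. Choose an extraction that retains small RNAs, because RprA is short, and treat the preparations with DNase.

Include controls without reverse transcriptase, and dilute the cDNA enough to bring 16S into its working range. For each sample, calculate ΔCt as the *rprA* Ct minus the 16S Ct. Subtract the parent's mean ΔCt to obtain ΔΔCt, and report 2^(−ΔΔCt) if both assays approximately double each cycle. Order the mutants separately for each growth phase, showing the variation among replicates.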